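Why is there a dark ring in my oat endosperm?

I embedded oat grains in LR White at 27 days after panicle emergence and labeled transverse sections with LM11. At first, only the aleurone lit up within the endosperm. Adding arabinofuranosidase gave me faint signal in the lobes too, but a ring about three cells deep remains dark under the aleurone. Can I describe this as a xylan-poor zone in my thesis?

The natural next move is a longer digestion or a longer exposure, but neither would settle this. LM11 reports the xylan it can reach, and arabinofuranosidase clears only one obstacle. In differentiated oat, the three or four layers under the aleurone stay almost blank after that enzyme and label strongly after NaOH. Acetyl groups are the likely reason, since alkali removes them and the enzyme does not.

Make your thesis map from alkali-treated material:

1. Cover consecutive sections with 2 M urea for 30 minutes to swell the walls, then rinse well in PBS.
2. Put one set in NaOH, starting with 0.1 M for 30–60 minutes at room temperature. Vary strength and duration, and keep the mildest combination at which signal levels off without sections tearing or lifting.
3. Give neighboring sections arabinofuranosidase or buffer only. A lichenase set will show whether mixed-linkage glucan also obstructs binding.
4. Rinse in PBS until neutral, typically three times for five minutes.
5. Block for 30 minutes in PBS with 1% BSA.
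6. Apply LM11 in that blocker for at least an hour at room temperature and then overnight at 4 °C. Finish with your usual washes and secondary.
7. On additional unmasked sections, confirm that xylanase digestion and LM11 preincubated with wheat arabinoxylan each eliminate the signal.

Hold the microscope settings constant and examine the ring itself, because the whole image can brighten while one tissue stays hidden. Weak maternal tissues, or sparse labeling where chemical analysis finds plenty of xylan, suggest that unmasking is incomplete. Repeat the comparison for any other ages you include.

If the ring fills in, report xylan revealed by alkali. The evidence for this behavior is qualitative, and NaOH also cleaves ferulate esters and loosens walls, so you will not have proved acetylation or measured xylan content.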